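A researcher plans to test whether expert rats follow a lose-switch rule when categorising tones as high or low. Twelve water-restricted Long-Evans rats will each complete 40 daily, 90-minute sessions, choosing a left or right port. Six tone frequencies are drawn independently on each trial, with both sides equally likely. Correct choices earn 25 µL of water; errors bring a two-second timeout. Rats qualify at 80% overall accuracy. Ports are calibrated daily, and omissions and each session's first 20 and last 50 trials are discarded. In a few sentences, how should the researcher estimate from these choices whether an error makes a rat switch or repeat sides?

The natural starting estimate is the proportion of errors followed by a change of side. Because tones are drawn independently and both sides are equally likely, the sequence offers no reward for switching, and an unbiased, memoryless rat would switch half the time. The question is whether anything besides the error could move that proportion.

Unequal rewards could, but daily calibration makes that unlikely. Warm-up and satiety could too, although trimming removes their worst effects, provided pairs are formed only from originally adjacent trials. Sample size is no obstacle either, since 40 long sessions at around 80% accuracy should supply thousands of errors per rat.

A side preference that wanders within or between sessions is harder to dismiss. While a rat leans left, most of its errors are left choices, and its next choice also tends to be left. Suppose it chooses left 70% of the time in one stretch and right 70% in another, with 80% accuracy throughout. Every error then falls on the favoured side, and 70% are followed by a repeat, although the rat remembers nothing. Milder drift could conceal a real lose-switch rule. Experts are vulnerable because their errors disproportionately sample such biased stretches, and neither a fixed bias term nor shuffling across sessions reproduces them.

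The most damaging stretches would be those in which the rat stops listening altogether and keeps visiting one port, which still pays half the time. If these occupied a tenth of trials and accuracy elsewhere were 90%, the rat would qualify at 86%, yet over a third of its errors would come from them, nearly all followed by a repeat. Such episodes could start and end abruptly anywhere in 90 minutes, so a smooth drift term cannot be trusted to absorb them. Whether these rats have them is unknown, but the risk is a pooled estimate with the wrong sign.

Engagement should therefore be estimated trial by trial with a hidden Markov choice model (GLM-HMM) that allows tone-driven, left-biased and right-biased states. Within engaged trials, regress choice on the tone and on signed rewarded and unrewarded choices over about seven original lags. Negative error weights across the twelve rats indicate switching, and positive ones repetition. Check for leftover disengagement, which shows as positive weights that stay flat across lags and as repetition rising over successive errors. Also pass simulated rats with states but no history effects through the same steps, because sorting trials by their choices could manufacture switching.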